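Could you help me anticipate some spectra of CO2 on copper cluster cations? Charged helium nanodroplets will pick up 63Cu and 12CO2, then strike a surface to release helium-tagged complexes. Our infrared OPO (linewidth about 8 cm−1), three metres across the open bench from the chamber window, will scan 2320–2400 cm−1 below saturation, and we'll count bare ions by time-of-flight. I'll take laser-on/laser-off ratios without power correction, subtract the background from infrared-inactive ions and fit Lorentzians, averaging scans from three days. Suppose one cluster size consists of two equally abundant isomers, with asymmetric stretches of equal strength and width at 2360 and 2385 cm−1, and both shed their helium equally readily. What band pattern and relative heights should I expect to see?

Below saturation, the bare-ion yield is proportional to isomer abundance, cross-section, helium-loss probability and the photon fluence reaching the ions. The first three are equal by assumption, so the heights depend on how much light arrives at each wavenumber.

The OPO's own output may vary across the scan, but over only 25 cm−1 a smooth change of roughly 10–20% would merely tilt two comparable peaks. A much larger loss occurs between the OPO and the window, because room air contains the same molecule being studied. Atmospheric CO2 absorbs strongly around 2349 cm−1, with its R branch peaking almost exactly at 2360 cm−1 and fading sharply by 2385 cm−1.

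Three metres of air at 420 ppm or more holds roughly 3 × 10^18 CO2 molecules per cm². The strong rotational lines near 2360 cm−1 are then opaque, and their pressure-broadened wings remove much of the light between them. Averaged over the 8 cm−1 laser width, transmission is roughly 10–15% there, and lower in an occupied room, against roughly 80–95% at 2385 cm−1.

Nothing downstream restores those photons. The laser-off measurement corrects for ion supply, and infrared-inactive ions correct for background, but neither measures fluence. Averaging three days preserves the bias, although changing room CO2 will make the weaker band's height fluctuate. Lorentzian fits will then describe the true spectrum multiplied by the air's transmission.

The expected pattern is therefore a dominant band near 2385 cm−1, slightly trimmed on its low-wavenumber side, and a weak, distorted feature around 2360 cm−1, roughly a tenth to a fifth as high. The latter may look flattened, split or displaced, and could be mistaken for a minor isomer or missed. To recover the true 1:1 doublet, enclose the whole beam path and purge it with dry nitrogen or evacuate it, then normalize to power measured over an equivalent path. Measuring power at the OPO exit would miss the loss.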